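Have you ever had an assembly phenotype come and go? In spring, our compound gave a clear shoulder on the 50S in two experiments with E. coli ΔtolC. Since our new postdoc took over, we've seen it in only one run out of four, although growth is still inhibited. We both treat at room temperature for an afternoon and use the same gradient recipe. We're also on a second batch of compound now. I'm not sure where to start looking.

Assembly phenotypes often come and go, because precursors only accumulate while cells are making ribosomes. My best bet is that the cultures or treatment conditions changed with the handover. I'd look in this order:

1. The cultures may be denser. Ribosome synthesis falls well before stationary phase, so a heavier inoculum or longer afternoon can erase the shoulder. Dilute overnights at least 1:500, treat at an OD600 of about 0.1 for a fixed time, and harvest below 0.5.

2. The room may be warmer than in spring. Many assembly defects are cold sensitive, so use a refrigerated shaker at the spring temperature, or 20°C if you don't know it.

3. The effective dose may have changed. Too little compound leaves few precursors, while too much can shut down rRNA synthesis, and both can inhibit growth. Compare the batches' IC50s using fresh stocks, and check identity and purity by LC-MS.

4. The shoulder may be getting lost after harvest. Precursors are fragile, and overloading buries them in the 50S peak. Match the lysis method and magnesium concentration, keep everything cold, and load about 5 to 10 A260 units per SW41 tube.

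Start by comparing the notes and traces from all six runs, especially the postdoc's one success. Broader peaks in the recent vehicle controls would point to loading or gradient handling.

Then split one culture at 20°C into vehicle, old batch and new batch, and have each of you process half of every sample, which fills one rotor. A difference that follows the batch implicates the compound, and one that follows the person implicates processing. If all four treated samples show the shoulder, it was probably density or temperature. If the old batch is gone, use the new one at half the dose in its place.

Should nothing appear, try 0.25, 0.5 and 2 times your usual dose, sampling at one and three hours. Freeze spare pellets so you can repeat gradients without repeating treatments. If the shoulder appears only late or as the OD falls, check it for immature 23S ends before calling it a precursor, since cell damage may also put material there.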